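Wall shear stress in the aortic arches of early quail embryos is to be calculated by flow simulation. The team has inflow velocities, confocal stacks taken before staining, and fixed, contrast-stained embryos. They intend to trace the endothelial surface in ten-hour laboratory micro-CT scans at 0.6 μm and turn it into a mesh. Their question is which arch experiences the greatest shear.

Set each embryo in just-melted cocoa butter within a 4 mm straw, and sheathe the cooled straw in a few layers of reflective Mylar. The reasoning runs backwards from the quantity you need.

For laminar flow in a round vessel, shear stress is τ = 4μQ/(πr³), where μ is viscosity, Q is flow rate and r is radius. At fixed flow, underestimating the radius by a tenth inflates shear by over a third.

That radius comes from locating a single layer of cells. Resolving it requires prolonged exposure close to the source, whose radiant heat can blur or collapse the layer. Because heating continues during acquisition, prior equilibration cannot remove it. Because the wall deforms, shifting projections cannot recover it. Hence you need a barrier that reflects heat but transmits X-rays.

The butter's crystals leave the background smooth, so start meshing from an intensity threshold. Check radii against the confocal stacks, since preparation also shrinks vessels. The case for shielding rests on little evidence, so assess it on an extra embryo, scanning with the sheath first.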